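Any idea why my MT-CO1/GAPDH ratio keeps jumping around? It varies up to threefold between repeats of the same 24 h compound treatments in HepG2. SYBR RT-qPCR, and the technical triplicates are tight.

My best bet is variable mtDNA carryover. MT-CO1 has no introns and its gene is present at hundreds to thousands of copies per cell, so your primers amplify whatever DNA survives each extraction. Tight triplicates only show that the qPCR pipetting is good.

Run no-RT controls on the RNA from your highest and lowest repeats. You want them at least five cycles later than the RT samples, which means about 3% contamination, and preferably ten. For DNA alone to explain a threefold jump, the gap in the high sample would be under a cycle. If it's contaminated, use DNase in solution, since on-column digestion can be incomplete.

Next is the state of the cultures. HepG2 cells clump and seed unevenly, and density, glucose depletion and hypoxia can move GAPDH and mitochondrial transcripts in opposite directions. Your compounds may also shift GAPDH. Look at the raw Cq values at equal RNA input to see which gene is moving, and test TBP and RPLP0 on the existing cDNA. If their geometric mean steadies the result, use that for normalisation. Seed counted, well-dispersed cells at similar passages, dose in fresh medium and harvest below about 80% confluence.

The third candidate is reverse transcription. Oligo(dT) makes the result sensitive to RNA integrity and the short mitochondrial poly(A) tails, so use random hexamers and a fixed input, say 500 ng. Remake cDNA from all the repeats in one batch and run it on one plate. If the spread collapses, the problem was in the RT or between runs. MT-CO1 can also come up early enough to upset automatic baselining, so dilute the cDNA until its Cq is above about 15.

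Finally, compare the vehicle controls across repeats. If they move together with the treated samples, normalising to each experiment's own vehicle may be all you need. If only the treated samples jump, use single-use compound aliquots, match the DMSO and check the wells for precipitate or cell death.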